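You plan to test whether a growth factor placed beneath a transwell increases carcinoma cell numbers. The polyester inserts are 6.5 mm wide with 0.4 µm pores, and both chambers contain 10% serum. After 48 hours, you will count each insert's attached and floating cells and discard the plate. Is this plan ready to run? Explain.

Model answer: One compartment is thrown away before a total is reported. That biases a comparison if some of the target can reach that compartment, particularly in amounts that differ between groups. In long migration assays with serum on both sides, cells cross the membrane and drop into the lower well, so a treatment that loosens them can increase crossing without raising the underside count.

That loss requires a passage wide enough for a cell. Carcinoma cells cannot squeeze through 0.4 µm pores, although the growth factor diffuses through them. The whole population therefore stays in the insert. Run the plan as written, comparing insert totals between treated and control wells, and discard the plate.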